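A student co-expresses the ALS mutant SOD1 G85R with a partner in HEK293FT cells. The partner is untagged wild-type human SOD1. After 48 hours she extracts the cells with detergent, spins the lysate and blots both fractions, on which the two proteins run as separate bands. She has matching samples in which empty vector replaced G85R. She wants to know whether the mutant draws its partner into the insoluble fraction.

Pelleted partner has two sources, its own insolubility and the mutant's influence. The first is large for overexpressed, untagged F50E/G51E monomer, which pellets about as heavily as the aggregating mutant A4V by 48 hours, although its human fluorescent fusions look soluble. Here the partner is untagged wild type, which barely pellets, so substantial pellet signal must reflect the second source.

The usual reading follows. Divide the partner's pellet signal by its supernatant signal and compare with the vector samples. A reproducible rise means G85R drives it into the insoluble fraction, though not necessarily into the same aggregates.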